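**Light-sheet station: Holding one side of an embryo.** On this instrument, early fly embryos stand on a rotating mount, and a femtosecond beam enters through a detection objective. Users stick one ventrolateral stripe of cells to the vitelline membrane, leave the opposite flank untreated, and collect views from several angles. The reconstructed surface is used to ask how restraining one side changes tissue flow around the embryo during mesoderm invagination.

1. Rotate the target flank toward the objective and confirm that the infrared focus coincides with the imaging plane. An offset of a few micrometres can change the outcome.
2. Put the focus where the epithelium touches the vitelline membrane. This is the decisive step, because bonds made there last through invagination. The bright apical cytoplasm is tempting, but spots 2–5 μm into it resist only temporarily before detaching.
3. Calibrate exposure on spare embryos, since doses depend on the optics. The reference is about 200 mW at the back aperture for 40 ms, using 1,030 nm, 50 MHz and a 1.1 NA water objective.
4. Refocus as you advance along the anterior–posterior axis, because a flat line leaves the curved interface.
5. Image until invagination ends and inspect a kymograph crossing the stripe. Flanks are naturally still early on, so a quick look proves little.
6. Log any resumed ventral motion and treat later frames as unrestrained. Failure rates have not been measured, so every embryo needs this check.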